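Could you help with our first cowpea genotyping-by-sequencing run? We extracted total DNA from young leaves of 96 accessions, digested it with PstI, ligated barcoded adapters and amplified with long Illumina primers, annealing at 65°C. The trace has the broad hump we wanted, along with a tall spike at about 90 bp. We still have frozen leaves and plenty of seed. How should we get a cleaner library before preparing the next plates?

Find the source before treating this as primer dimer. In common bean PstI libraries, a similar peak most likely comes from mitochondrial DNA, apparently through partial annealing of the Illumina primers. Such a product needs no ligated adapters, so its shortness does not exclude a plant template. Cleanup alone removes it only after it has competed with your library during PCR.

The evidence covers one species and library design, and the mechanism is inferred, so begin by testing cowpea.

1. Take total DNA, purified nuclear, mitochondrial and chloroplast DNA, lambda DNA and water through your current protocol. A peak in water or lambda points to reagents. A peak confined to total and mitochondrial DNA points to mitochondria, in which case continue below.

2. Resuspend frozen, ground young leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. The detergent dissolves organelle membranes and frees their DNA.

3. Spin at 200 g for 10 minutes, discard the supernatant and extract DNA from the nuclear pellet. Digest and ligate as before.

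4. Confirm that your primers are long enough to anneal at 72°C, a temperature that destabilizes partial matches. Heat at 95°C for 2 minutes, run about 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds, and finish at 72°C for 5 minutes. Adjust the cycle number to obtain enough product without shifting the distribution toward small fragments.

5. Inspect the trace now, because size selection would hide the peak whatever its origin. The spike should shrink or disappear while the hump remains. A peak near 125 to 130 bp suggests amplified adapter dimer.

6. Pool the libraries and gel-select about 200 to 500 bp.

Use both the detergent treatment and the hotter annealing, since their separate benefits have not been quantified.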